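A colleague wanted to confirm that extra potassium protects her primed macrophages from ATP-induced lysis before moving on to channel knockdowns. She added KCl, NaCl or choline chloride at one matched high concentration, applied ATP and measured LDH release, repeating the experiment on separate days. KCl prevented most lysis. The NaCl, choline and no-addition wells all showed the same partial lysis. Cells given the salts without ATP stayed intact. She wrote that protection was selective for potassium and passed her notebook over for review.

Accept the conclusion and proceed with the knockdowns. A single concentration becomes misleading when the control salts also protect, as they can in amoebic killing assays. KCl and its controls then crowd together near complete rescue, and it takes a titration of each to uncover a difference in potency.

Here, the sodium and choline wells died just as much as those with nothing added. Lysis was partial, so the assay had room to register a change in either direction. The controls supplied the same chloride and essentially the same osmotic load as KCl, and neither reproduced its effect. There is no protection by the controls to obscure the comparison, and full curves for every salt are unnecessary for her claim.

She can finish the analysis in the ordinary way. She should subtract the corresponding ATP-free release from each condition, express the remainder relative to ATP alone, and report the differences with confidence intervals across days. Her statement should name the concentration and cell type used. The planned knockdowns can then address which channels are involved.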